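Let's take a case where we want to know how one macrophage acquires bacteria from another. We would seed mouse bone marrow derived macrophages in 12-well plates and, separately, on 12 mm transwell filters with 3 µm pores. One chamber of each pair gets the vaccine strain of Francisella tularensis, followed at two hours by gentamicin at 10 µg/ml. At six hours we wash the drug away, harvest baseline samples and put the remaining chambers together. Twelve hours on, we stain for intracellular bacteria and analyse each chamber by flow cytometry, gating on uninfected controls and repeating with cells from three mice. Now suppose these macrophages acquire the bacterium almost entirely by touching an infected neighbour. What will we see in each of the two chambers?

Following the bacteria from the inoculum, those taken up in the first two hours are sheltered from gentamicin, while most left outside are killed. At six hours, your baseline should show some positive cells in the inoculated chamber and only background in its partner. Over the next twelve hours, the intracellular bacteria go through roughly three to five doublings. This mainly brightens infected cells, although it can also lift a few dim ones over the gate. Transfer to touching neighbours adds new positives.

Some bacteria will be released, and with the drug washed away they can survive in the medium. Could the filter hold them back and make spread through the medium look contact dependent? It would have to stop most of them, and Francisella, at under about a micrometre, fits easily through a 3 µm pore. Limited pore area and distance will reduce delivery, particularly upward, so donors above recipients is the more persuasive arrangement. But the chambers do share bacteria, and under your supposition those free organisms contribute little infection on either side anyway.

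Infected macrophages might also cross the filter and carry bacteria with them. They can extend processes through 3 µm pores, but whole cells pass inefficiently, and they would then have to detach and fall to the well below. Over twelve hours, that should yield at most a few stray positives. Harvesting the chambers separately preserves the distinction in the final counts.

You should therefore see the percentage of infected cells rise clearly above the six-hour baseline in the inoculated chamber, with brighter staining per cell. The partner chamber should remain at or just above the uninfected-control background, whether it is the insert or the well.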